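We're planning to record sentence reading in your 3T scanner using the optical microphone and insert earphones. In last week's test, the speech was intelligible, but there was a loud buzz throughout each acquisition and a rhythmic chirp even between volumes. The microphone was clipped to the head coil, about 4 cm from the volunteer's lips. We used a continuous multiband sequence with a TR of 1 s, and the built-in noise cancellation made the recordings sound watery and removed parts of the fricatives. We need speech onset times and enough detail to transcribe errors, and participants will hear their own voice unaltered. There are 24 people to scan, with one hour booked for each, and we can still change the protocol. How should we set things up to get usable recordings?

I'd switch to sparse acquisition and have people read in the silent gaps. The buzz is gradient noise, and cancelling it damages fricatives because their spectra overlap. Keep your 1 s multiband volume and add about 4 s of silence, adjusted to fit your longest sentence. Present the text as each volume ends, so the next falls near the rising or peak response. Forty minutes gives 480 trials, including rest, and leaves time for setup and anatomy.

The chirp is almost certainly the helium cold head, which you can confirm by listening with no sequence running. Ask our physicist whether it can be paused during runs, and never switch it off yourselves. Otherwise, it rarely prevents transcription.

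Move the microphone to 1 or 2 cm from the corner of the mouth, with foam isolating its mount from the coil. Turn cancellation off, including in the earphone feed, and use direct monitoring. Record uncompressed at 44.1 or 48 kHz, with scanner triggers on a second channel for timing, and pilot one person to check clipping and onsets.

If you need continuous imaging, record raw audio and subtract an average gradient noise template offline. Collect 20 s of scanning without speech per run for that, and expect to check onsets and fricatives by hand.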